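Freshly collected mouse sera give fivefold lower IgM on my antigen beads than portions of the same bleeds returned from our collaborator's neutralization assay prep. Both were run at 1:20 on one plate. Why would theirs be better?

They probably heat-inactivated theirs, typically at 56 °C for 30 minutes, which is routine before neutralization assays. In fresh serum at 1:20, complement can deposit on bead-bound IgM and block your detection antibody, so your fresh readings are probably suppressed.

This doesn't happen in every assay, so ask what they did, then compare split aliquots of a few fresh sera:

- Run them untreated, heated before dilution, and with 10 mM EDTA in the diluent. Recovery with both treatments points to complement.
- Test 1:100 and 1:500 too. Rising signal suggests interference, but weak IgM may stay undetectable at every dilution.
- Include antigen-free beads and naive serum. If heating raises those as much, their extra signal may be nonspecific binding from aggregates.

If it is complement, I'd heat routinely and stay near 1:20, or use EDTA if it works equally well. Avoid longer or repeated heating, which may damage IgM, and reset your cutoff with identically treated naive sera, since background can rise. Treat every sample identically, and rerun untreated ones, including negatives, before comparing groups.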